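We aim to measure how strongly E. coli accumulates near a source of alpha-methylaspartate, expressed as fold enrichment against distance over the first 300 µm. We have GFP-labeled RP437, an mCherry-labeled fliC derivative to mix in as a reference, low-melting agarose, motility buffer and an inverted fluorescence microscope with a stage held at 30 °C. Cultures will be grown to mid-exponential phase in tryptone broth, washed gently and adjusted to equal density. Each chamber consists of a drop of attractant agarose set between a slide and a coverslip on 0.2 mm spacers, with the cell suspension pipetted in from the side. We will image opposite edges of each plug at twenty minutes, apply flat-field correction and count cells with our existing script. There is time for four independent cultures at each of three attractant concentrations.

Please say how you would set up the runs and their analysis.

The part I would question is the fliC reference. A mixed-in standard corrects a measurement when it experiences everything the test cells do except the effect of interest. These cells lack swimming as well as chemotaxis, and swimming alone changes where bacteria end up. Swimmers linger at surfaces, potentially including the plug face, so green could exceed red near the agarose without any attractant sensing. I can't predict the size of that excess, but it would fall in the nearest distance bins, where you most want accuracy.

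The strains will also separate vertically. Nonmotile cells sinking at roughly a tenth of a micrometer per second could cross about half the chamber depth in twenty minutes, while swimmers populate both glass surfaces. A ratio taken in one focal plane therefore risks depending heavily on where you focus.

The timing looks sound, since a small molecule diffuses about a millimeter in that period and the gradient should span your window. Alpha-methylaspartate is not appreciably metabolized, so consumption should not reshape it. Flat-field correction deals with uneven illumination, and opposite edges should expose asymmetry from filling. The red cells remain useful for spotting such flow, although they cannot supply the baseline for swimmers.

I would run the four cultures at all three concentrations, adding a chamber with a buffer-only plug for each culture, and replace single images with quick stacks through the full depth, counting each cell once. In each distance bin, divide the green density beside the attractant plug by that beside the matching buffer plug, loaded from the same suspension. Average the two edges within each chamber, then plot fold enrichment against distance with uncertainty calculated on log ratios across the four cultures.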